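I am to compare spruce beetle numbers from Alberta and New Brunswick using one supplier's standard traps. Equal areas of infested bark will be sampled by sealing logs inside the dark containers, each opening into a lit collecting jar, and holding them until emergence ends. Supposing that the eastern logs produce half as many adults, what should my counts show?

Using standard equipment on distant populations makes me think of regional differences in signalling. A bait that misses the local mixture can make plentiful insects seem rare. This is probably why the Atlantic frontalin lure catches only about a quarter to an eleventh as many New Brunswick beetles as MCOL, seudenol and spruce terpenes do.

That error requires a synthetic scent for the insects to accept or ignore, and my traps have none. The beetles start inside and move towards light. With no blend to match, I will run the containers as supplied and expect eastern counts of about half the western ones.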